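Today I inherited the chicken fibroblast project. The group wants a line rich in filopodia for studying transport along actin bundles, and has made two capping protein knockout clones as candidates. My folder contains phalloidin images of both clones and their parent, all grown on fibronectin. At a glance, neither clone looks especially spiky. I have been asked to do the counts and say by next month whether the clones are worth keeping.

I can't reject them from these pictures. Fibroblasts lacking capping protein may pile up stress fibers and adhesions on fibronectin and only sprout extra filopodia when their grip is weaker. I don't know whether chicken cells do this, so I'll check.

I'll put both clones and the parent on untreated glass, poly-L-lysine and fibronectin, all in the same serum. After gentle fixation, I'll count filopodia and see how the clone-minus-parent gap changes between surfaces. Movies will separate real outgrowth from retraction fibers. My recommendation will say which surface it applies to.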